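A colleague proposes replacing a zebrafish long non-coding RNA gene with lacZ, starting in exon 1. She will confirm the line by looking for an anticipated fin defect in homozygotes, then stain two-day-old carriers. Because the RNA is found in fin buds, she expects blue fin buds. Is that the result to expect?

First compare carrier staining with in situ hybridization for the RNA at two days, including wild-type siblings and a proven lacZ line. Blue fin buds are plausible, but a fin defect cannot confirm a reporter. At mouse Hotair, a near-complete exon 1 replacement and a small exon 2 replacement give the same phenotype, yet only the latter reports. Many other mouse exon 1 replacements stain well, so in fish this is a risk to check. Keep her design if the patterns match. If only the reporter fails, try an exon 2 start first.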